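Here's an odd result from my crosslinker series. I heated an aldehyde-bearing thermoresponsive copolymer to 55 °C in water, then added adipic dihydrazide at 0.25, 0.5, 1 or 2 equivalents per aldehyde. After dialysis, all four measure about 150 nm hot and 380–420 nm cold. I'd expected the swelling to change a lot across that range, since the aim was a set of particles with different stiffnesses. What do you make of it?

My best bet is that all four ended up with similar, low crosslink densities, given their roughly twentyfold volume swelling. Adipic dihydrazide has two reactive ends, so 0.5 equivalents is already stoichiometric, and excess increasingly caps aldehydes instead of bridging them. Hydrazones also exchange, so during dialysis the overdosed samples can shed crosslinker and form new bridges, narrowing the differences further.

The other likely cause is that conversion limits every sample, because hydrazone formation is slow near neutral pH and the collapsed interior may be hard to reach. To distinguish these, freeze-dry a little of the 1 equivalent sample and run NMR in deuterated DMSO. Plenty of remaining aldehyde points to poor conversion, which an overnight reaction at pH 4.5 to 5 should improve.

Next time, split one hot batch at that pH and try 0.05, 0.1, 0.2 and 0.5 equivalents, accepting that the lowest may dissolve. Before cooling, fix the links with sodium cyanoborohydride in a fume hood, as it can release cyanide. If swelling still barely changes, vary the polymer's aldehyde content, which is the more dependable way to set stiffness.

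The identical hot sizes are expected, since they were set before crosslinking. Compare cold sizes on dilute samples well below the transition, and confirm stiffness by AFM in liquid.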